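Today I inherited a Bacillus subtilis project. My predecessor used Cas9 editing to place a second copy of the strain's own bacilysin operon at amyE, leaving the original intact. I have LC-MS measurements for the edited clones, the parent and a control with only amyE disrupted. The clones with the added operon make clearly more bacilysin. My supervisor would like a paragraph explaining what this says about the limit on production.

No phage integrase was involved, but this edit still changed two things: how many operons there are and where one of them sits. Neighboring transcription could differ at amyE, and the disruption control cannot show how that affects an inserted operon. A lone copy there might equal the pair, or offer no advantage.

So I need to delete the native operon, removing everything the insert carries, and confirm that bacilysin disappears. Then I will install the identical insert at amyE, verify its junctions and copy number, and culture several independent clones of every type together.

Calling the disruption control E, the relocated strain R and the two-copy strain D, I get R − E for the move and D − R for keeping the original too. R near E with D higher supports dosage. R near D means moving suffices, although precursors could limit both. An intermediate R suggests both matter.

Even in Streptomyces, the evidence is thin and labs get mixed results, so I must check it in Bacillus. Today's paragraph will leave copy number, context or both open.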